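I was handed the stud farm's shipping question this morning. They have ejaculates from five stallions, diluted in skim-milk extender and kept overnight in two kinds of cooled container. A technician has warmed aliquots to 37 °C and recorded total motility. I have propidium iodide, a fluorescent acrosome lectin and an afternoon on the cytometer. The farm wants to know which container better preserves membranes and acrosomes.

My first question is whether the single cells I gate will represent the whole tube. They wouldn't in a capacitating medium with albumin, bicarbonate and calcium. There, swimming sperm join at the heads and get discarded as aggregates, which makes the sample look deader and more reacted than it is. I would then need a fixable viability dye, fixation and disaggregation before acquiring.

These samples are in skim-milk extender, though, where that agglutination isn't expected, and warming them doesn't turn it into a capacitating medium. Ordinary live staining will do.

I'll dilute each aliquot, add propidium iodide and the lectin, incubate in the dark for our usual time, and acquire promptly with the same sperm and singlet gates throughout. I'll report membrane-intact, total reacted and live reacted percentages next to motility. As always, I expect the intact figure to be about equal to the motile figure or above it. Then I'll compare the containers within each stallion and treat a consistent difference as a real storage effect.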